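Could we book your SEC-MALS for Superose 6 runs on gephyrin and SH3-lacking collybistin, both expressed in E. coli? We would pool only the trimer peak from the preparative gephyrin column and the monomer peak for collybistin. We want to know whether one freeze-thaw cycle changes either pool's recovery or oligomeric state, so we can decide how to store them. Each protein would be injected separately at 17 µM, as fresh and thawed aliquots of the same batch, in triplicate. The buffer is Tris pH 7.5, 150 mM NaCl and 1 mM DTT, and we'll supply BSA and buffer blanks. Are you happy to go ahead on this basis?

Gephyrin is roughly 83 kDa per chain, making the trimer about 250 kDa, while collybistin without its SH3 domain is around 50 kDa. Taking 17 µM as the chain concentration gives about 1.4 and 0.85 mg/mL, so a typical 100 µL injection delivers 140 and 85 µg.

Is that enough signal? Even after tenfold dilution on the column, both peaks should sit comfortably above refractive index and scattering noise. Collybistin will scatter about eight times less than gephyrin, but is comparable in size to the BSA standard and should give a usable mass. Neither load approaches the capacity of an analytical column.

Can Superose 6 show the changes you care about? Both proteins fall within its range, with room for gephyrin hexamers and larger assemblies to elute earlier. A collybistin dimer may be only partly resolved, but would raise the measured mass on the leading edge. Aggregates too large to enter the column would instead appear as lost peak area, which your recovery comparison captures. Triplicates should put injection scatter at a few percent, below a loss that would change your storage choice.

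Does pooling only the trimer and monomer bias the answer? It would if you were describing every state these proteins can adopt. Since those pools are what you intend to store, they are the right material, and a narrow starting distribution makes new species easier to see. Weak, rapidly reversible associations could come apart on dilution, but they would do so equally in both aliquots and are not the lasting damage at issue.

The buffer raises little concern either. The salt should limit ionic sticking, and any refractive disturbance from 1 mM DTT elutes with the small molecules, after the proteins, where your blanks will identify it. Separate injections also prevent complex formation from confusing the comparison.

Yes, we are happy to go ahead with the runs as you have described them.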